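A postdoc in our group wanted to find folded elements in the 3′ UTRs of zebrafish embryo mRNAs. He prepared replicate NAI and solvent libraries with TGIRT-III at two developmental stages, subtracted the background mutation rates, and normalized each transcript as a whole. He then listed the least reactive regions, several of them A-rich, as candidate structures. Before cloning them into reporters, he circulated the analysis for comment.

Adenine can show a smaller mutation increase than cytosine, guanine or uracil when NAI is read out by TGIRT-III, even though it is among the most responsive bases in other SHAPE protocols. Normalizing whole transcripts leaves that difference in place, so some of his candidates may be open regions that merely contain many adenines. The evidence comes from one protocol, and he needs to establish whether, and how strongly, it applies to his embryos.

He should return to the raw rates and retain positions with at least 1,000 reads in both treated and solvent libraries. The increase at each is the treated rate minus the solvent rate. For each base and stage, he should plot the cumulative distributions of both rates, then divide adenine's mean increase by that of the other bases and confirm that replicates match.

The decisive check uses leftover ribosomal reads. At positions that the known structure shows to be exposed and unpaired, pairing cannot explain a weak response. An adenine deficit there would implicate the measurement, although it would not reveal whether modification or detection was responsible.

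Next, he should compare paired with unpaired ribosomal adenines. If they remain distinguishable, normalizing the four bases separately is worth trying. If they do not, he should fold without adenine constraints, as enlarging an uninformative signal only adds noise. Both options are precautions without prior validation, and he should adopt one only if it brings the ribosomal prediction closer to the accepted structure.

He can then rebuild the list using 50-nucleotide windows. For changes during development, he can take the log2 ratio of reactivities at the same position in the two stages, where both are positive, and smooth over 10 nucleotides. Since window averages still depend on composition, he should repeat every comparison between regions with adenines removed. Candidates that stay unreactive at their other bases are the ones to clone first.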